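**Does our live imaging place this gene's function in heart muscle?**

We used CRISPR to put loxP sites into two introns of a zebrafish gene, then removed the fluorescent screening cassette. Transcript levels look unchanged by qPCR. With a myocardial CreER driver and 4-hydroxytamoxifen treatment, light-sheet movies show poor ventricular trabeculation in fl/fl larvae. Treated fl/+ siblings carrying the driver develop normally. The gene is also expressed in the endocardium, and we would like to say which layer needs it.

**Best answer:** That depends on what homozygous larvae look like without the driver. Your comparison accounts for CreER and the drug, but only the affected fish lack an unedited copy throughout the body. Insertions in introns can disrupt regulation or RNA processing, leaving almost no protein even though the cassette is gone and qPCR still detects transcript. An endocardial defect could therefore pass for a myocardial one.

Work through the following, giving priority to steps 2 and 3.

1. Incross driver-free heterozygotes and compare the homozygous fraction with the expected 25%. If homozygous juveniles are scarce, genotype embryos to see whether they are being lost early.
2. Image wild-type, CreER;fl/+, driver-free fl/fl and CreER;fl/fl larvae at the same stage, with identical drug treatment. Untreated CreER carriers cannot replace driver-free fish, because CreER can leak.
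3. Detect RNA and protein on neighboring heart sections before the defect develops. Make sure the antibody does not also bind a paralog, since many zebrafish genes are duplicated. RNA without protein in driver-free homozygotes points to a faulty allele. Losing the RNA after induction confirms recombination, but does not show that it caused the defect.
4. Inspect driver-free homozygotes for any known null phenotypes in other organs. These would support widespread loss of function.

If driver-free homozygotes have normal protein and trabeculae, your result supports a requirement in the recombined cells. Use a reporter to confirm that these are myocardial. If the fish are mildly affected, disclose the hypomorphic background and assign only the worsening to local deletion.

If they look like your induced mutants, describe a constitutive hypomorph. It remains useful for studying loss of function, but choosing between layers will take a new allele or layer-specific rescue. How often floxed alleles fail this badly is not well established, so let these checks decide for your line.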